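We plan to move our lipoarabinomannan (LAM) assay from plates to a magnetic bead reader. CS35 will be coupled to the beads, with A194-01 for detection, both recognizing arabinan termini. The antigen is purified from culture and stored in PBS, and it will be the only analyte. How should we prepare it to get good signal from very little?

Cross-reactivity is the familiar worry with beads, but one purified analyte in buffer gives it little scope.

I'd look instead at your reliance on a single type of epitope, because anything covering it makes plentiful antigen read low. One antibody against the protease ADAM10 almost stops staining dying T cells, probably because its site gets pulled against the membrane. In LAM, the likely obstruction is succinate and other esters on the termini, and you might blame the reader for the weak response.

On plates, mild deacylation lowers this pair's saturating concentration about 8- to 10-fold. On beads I only suspect a gain, so test it. Give half your sample 0.25 N NaOH, starting with two hours at 37 °C, then neutralize. Give the rest premixed acid and base. Desalt both, match recovered carbohydrate, and adopt the treatment if it lowers the EC50. Keep antibody capture, since deacylated LAM performs poorly when adsorbed directly.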